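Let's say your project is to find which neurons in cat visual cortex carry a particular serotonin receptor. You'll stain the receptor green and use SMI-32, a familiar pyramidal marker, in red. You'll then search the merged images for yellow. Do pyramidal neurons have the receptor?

Most of you would find a few yellow profiles and answer yes. But in rhesus areas 46 and 24, SMI-32 also lights up dendrites of some large multipolar cells bearing another receptor, ErbB4. They're probably interneurons, though odd or obliquely sliced excitatory cells aren't excluded. Whether that carries over to your experiment is something to check. Try following the yellow dendrites by confocal to a pyramidal soma with a dominant apical dendrite. Then pair your receptor with an independent marker, such as neurogranin. Answer yes only when both point to pyramidal cells.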